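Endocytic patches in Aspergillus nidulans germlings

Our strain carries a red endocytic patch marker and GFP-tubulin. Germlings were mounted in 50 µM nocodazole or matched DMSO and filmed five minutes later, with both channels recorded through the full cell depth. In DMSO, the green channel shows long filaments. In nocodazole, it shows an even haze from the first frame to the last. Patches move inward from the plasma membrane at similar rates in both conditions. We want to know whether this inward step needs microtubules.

Analyze these recordings in the usual way, at the dose already used.

1. Note what the green channel establishes. Continued movement can mislead when bundles outlast a brief drug treatment, as they do in Podospora anserina, where immediate clearance takes about 350 µM. Here the filaments are gone in the very cells being scored, so there is no reason to titrate upward.

2. Score the fraction of patches that move inward, and their speed, over whole recordings. Short excerpts can make an ordinary pause look like arrest.

3. Compare germlings with their matched DMSO controls, treating each germling as a unit. This separates drug effects from solvent effects and avoids counting patches from one cell as independent samples.

4. Report that the inward step continues without detectable microtubules over the period filmed. Show both channels, because the tubulin images support that reading.

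5. Keep checking the green channel in later sessions. Experience with nocodazole differs among laboratories, and a dose that works in these germlings may not suit another cell type.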